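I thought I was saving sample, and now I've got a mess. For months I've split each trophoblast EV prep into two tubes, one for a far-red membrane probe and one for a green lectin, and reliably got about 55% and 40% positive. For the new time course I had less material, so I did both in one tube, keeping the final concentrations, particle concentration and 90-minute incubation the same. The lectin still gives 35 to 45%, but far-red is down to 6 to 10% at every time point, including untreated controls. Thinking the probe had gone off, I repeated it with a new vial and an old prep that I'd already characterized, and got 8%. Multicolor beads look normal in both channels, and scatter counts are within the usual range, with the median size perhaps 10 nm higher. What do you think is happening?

My best bet is that adding both together lets the lectin interfere with the probe, even though their targets differ, so try the probe first and the lectin later. Concanavalin A can nearly abolish MitoLite signal during co-incubation, and your pair may behave similarly, though the mechanism is uncertain. The new vial and old prep largely clear the reagent and samples, leaving three possibilities:

1. Bound lectin coats the surface and hinders insertion, which would fit the slight size increase. Staining with the probe first should restore much of the signal.
2. The lectin or something in its stock, especially BSA, is soaking up probe. Use carrier-free lectin or retitrate the probe.
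3. The probe gets in but is quenched, or bleached during the green reading. Use less lectin or read far-red first. Ordinary FRET would dim the green instead.

Use the old prep to compare each label alone, both together, probe then lectin, and lectin then probe, reading far-red first on fresh sample. Recovery only when probe precedes lectin indicates interference with labeling. Loss even after prelabeling suggests quenching or dye extraction, and recovery everywhere implicates reading order. To separate coating from scavenging, remove free lectin before adding probe, which should rescue only scavenging.

If probe first brings both channels close to their single stains, give it 90 minutes, then add lectin to the same tube without washing, so you still save sample. If a shortfall exceeds replicate variation, try a longer first incubation or less lectin. Failing that, use two half-volume tubes. Your lectin time course is probably usable if it matches the lectin-only control, but the far-red measurements and any double-positive counts need repeating.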